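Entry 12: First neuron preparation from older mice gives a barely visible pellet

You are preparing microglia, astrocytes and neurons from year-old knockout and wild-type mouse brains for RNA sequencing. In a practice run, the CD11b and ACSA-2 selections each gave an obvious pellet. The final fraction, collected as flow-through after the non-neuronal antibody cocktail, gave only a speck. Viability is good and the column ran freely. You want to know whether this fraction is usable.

**Check identity first.** Pellet size says nothing about purity. This fraction may be over 90% neurons, or it may carry many endothelial cells or oligodendrocytes, since anything weakly labeled runs through. Uneven carryover can then resemble a genotype effect. Use RT-qPCR to measure the following against Map2 and Tubb3.

**If Pecam1 and Cldn5 are high,** pipette 10 µL of CD31 MicroBeads in with the 20 µL of anti-biotin beads. Incubate for 12 minutes at 2–8°C and separate on the same column.

**If Olig2 is high,** try an anti-O4 MicroBead depletion before cocktail labeling.

**If Kcnj8, Rgs5, Aif1 or Gfap is high,** pericytes or other glia remain, and CD31 beads are not aimed at them.

**Confirm the fix.** These remedies have limited support, and labs get different results. Process one suspension with and without CD31 beads. Ct(Cldn5) − Ct(Map2) should rise, by about one cycle per halving of relative endothelial signal.

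**Then check quantity.** Anything from a few tens of thousands of cells to half a million or more is plausible. If you cannot obtain about 100 ng of RNA, use a single low-input library method for all compared fractions.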